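A typical stretch of Neanderthal DNA in a living person is about 50 kilobases long. Stretches are longer, and easier to detect, where chromosomes seldom recombine. This is probably why fine-scale maps can show extra Neanderthal ancestry in those regions, as though selection had favoured it.

Mice with compressed spinal cords offer a similar trap. Short strides and a wide stance are scored as weakness, yet the group that walks worse can swim better. Greater pain sensitivity probably makes those animals guard their steps. In each case, something besides the intended property seems able to produce the telltale reading.

**Worked case**

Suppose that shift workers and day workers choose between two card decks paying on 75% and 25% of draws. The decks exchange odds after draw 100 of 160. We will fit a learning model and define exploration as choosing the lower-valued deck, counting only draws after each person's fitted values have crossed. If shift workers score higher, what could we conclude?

This score also has a second route upward. Habit stands where detectability stood in the maps, and pain in the mice. Once the values cross, someone sampling the poorer deck and someone repeating a well-practised response make the same choice. Stronger habit alone could therefore give shift workers the higher score. Waiting for the crossover does not help, because habit can survive dozens of draws longer than the old values do.

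Swimming takes the load off a mouse's paws, and the nearest equivalent here is the plateau before reversal, when habit supports the better deck. Calculate the lower-value choice rate there. Generally increased randomness should raise it too. An excess limited to the old favourite after reversal, especially in runs despite losses, suggests habit or slow relearning. Until these possibilities are separated, conclude only that shift workers have a higher "lower-value choice rate", and give both interpretations.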